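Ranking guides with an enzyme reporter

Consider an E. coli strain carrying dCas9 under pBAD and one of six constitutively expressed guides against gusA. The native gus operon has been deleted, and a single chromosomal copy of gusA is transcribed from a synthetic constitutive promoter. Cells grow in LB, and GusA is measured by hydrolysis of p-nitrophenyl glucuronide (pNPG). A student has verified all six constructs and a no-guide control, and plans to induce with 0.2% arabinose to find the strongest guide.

The student's plan is sound. Arabinose causes trouble when the target's own expression responds to sugar. Native gusA, for example, stays low in 0.2% arabinose despite glucuronide induction, probably through catabolite repression, leaving little range for comparing guides. There, one starts without arabinose and relies on the dCas9 that leaks from pBAD. In this strain, however, a constitutive promoter has replaced that regulation, so normal induction is appropriate.

Dilute overnight cultures 1:50 into selective LB with 0.2% arabinose, treating the no-guide control identically. Grow for three hours at 37°C. No glucuronide is needed during growth. Wash the cells, record OD600, and permeabilize them with SDS and chloroform. Combine 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5, and read absorbance at 405 nm each minute at 37°C.

Activity equals 1000 × linear slope per minute / (0.02 mL × OD600). Divide control activity by each guide's activity, and choose the guide with the largest ratio.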